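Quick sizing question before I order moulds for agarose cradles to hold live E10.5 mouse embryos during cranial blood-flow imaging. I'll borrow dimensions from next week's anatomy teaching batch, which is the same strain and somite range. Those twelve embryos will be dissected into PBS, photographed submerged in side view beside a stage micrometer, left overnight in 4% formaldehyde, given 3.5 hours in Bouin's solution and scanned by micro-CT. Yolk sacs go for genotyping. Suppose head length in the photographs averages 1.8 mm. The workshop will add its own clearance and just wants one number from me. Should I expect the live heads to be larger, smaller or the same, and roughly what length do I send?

Formaldehyde and Bouin's solution both do more than preserve tissue. An embryo this soft can shrink and distort appreciably in them (though not every lab finds that), so I wouldn't want to size a cradle from the micro-CT volumes. But the 1.8 mm comes from photographs taken before either fixative touches the embryos, and nothing done afterwards can change it. Adding a shrinkage allowance would simply make the cradle too big.

That leaves what happens before the photograph. PBS lacks nutrients and may be cool, so the heartbeat could slow and the cranial vessels lose some filling. That would matter for measuring flow, but head length is set mainly by the neural tube and its enclosed fluid. PBS is close to isotonic, and I wouldn't expect an ordinary dissection to shift enough water to matter for a mould. Submersion also supports the head and keeps it from drying or flattening.

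The liquid is an optical element too, although a shallow, flat layer viewed from above mainly shifts apparent depth. With the micrometer beside the embryo and in focus, the lateral scale should be sound, and a side view is the right one for length. Taking the yolk sac for genotyping removes a covering without removing any of the head.

Could the teaching embryos differ from the ones I'll image? Heads grow quickly around E10.5, so matching by date alone would bother me, but these share both strain and somite range. Twelve should give a reasonable mean, and the workshop's clearance and the give in the agarose should accommodate modest individual differences. Padding the number myself would count that allowance twice.

I expect the live heads to be essentially the same size as those photographed, and I'm confident of that at the precision a cradle needs. I'll send 1.8 mm, with no correction.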